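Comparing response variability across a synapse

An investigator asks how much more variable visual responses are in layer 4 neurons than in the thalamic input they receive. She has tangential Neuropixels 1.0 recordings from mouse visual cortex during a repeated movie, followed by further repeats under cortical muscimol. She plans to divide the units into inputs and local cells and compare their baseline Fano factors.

The comparison depends chiefly on how the groups are formed. Thalamic axons can shed some 80% of their firing when muscimol is applied to cortex. Treating all suppressed units as local therefore moves reliable axons into the cortical group and tends to understate its variability.

Begin with waveforms, retaining small and multipeaked clusters. In each unit's raw average across all channels, seek a fast spike and then a second peak longer than 1 ms that extends beyond 10 channels. Where surrounding neurons became almost silent and waveforms remained stable, compute the retained fraction, which is the muscimol rate divided by the baseline rate. Rough expectations are a fifth for axons and a fiftieth for local cells, though neither is a threshold.

Count a unit as a putative input when waveform and residual firing agree, and omit ambiguous units. Because the effect is not consistent across laboratories, verify that thalamic tetrodotoxin (100 nL, 100 µM) removes the residual spikes.

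Only then calculate spike-count variance divided by mean across baseline repeats. Keep reliability out of the labeling here, since using it would make the comparison circular.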